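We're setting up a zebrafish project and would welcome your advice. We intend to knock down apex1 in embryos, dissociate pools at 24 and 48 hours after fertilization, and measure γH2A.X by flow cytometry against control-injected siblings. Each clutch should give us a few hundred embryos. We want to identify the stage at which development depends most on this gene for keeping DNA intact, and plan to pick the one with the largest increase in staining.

Pick the stage by its excess of abasic sites, the lesions this enzyme processes. In some rapidly dividing mammalian cells, healthy controls are bright for γH2A.X, and repair-deficient cells are dimmer despite holding more lesions. Reports from different labs conflict, so find out how your embryos behave before giving the stain any weight.

At each stage, divide every clutch's knockdown and control embryos into three sets of pools.

With the first, extract DNA under identical, gentle conditions and quantify abasic sites using an aldehyde-reactive probe and standards. Subtract the sibling control value from the knockdown value.

With the second, measure apoptosis by cleaved caspase-3, since badly damaged cells may be dying before you count them.

With the third, stain for γH2A.X, viability and DNA content. Compare live knockdown and control cells overall, then within matching cell-cycle gates. If a lower signal disappears on matching, put it down mainly to cycling.

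Focus your follow-up on the stage with the greatest lesion excess, read together with its apoptosis, even if γH2A.X there is flat or reduced.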